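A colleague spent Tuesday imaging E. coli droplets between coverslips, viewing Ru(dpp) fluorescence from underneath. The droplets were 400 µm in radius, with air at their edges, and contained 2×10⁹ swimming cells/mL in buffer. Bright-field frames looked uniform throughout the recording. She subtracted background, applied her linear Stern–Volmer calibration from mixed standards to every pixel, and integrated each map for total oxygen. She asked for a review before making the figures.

**Review**

Converting every pixel goes wrong when a droplet's centre becomes anoxic. Cells then stop swimming and settle over the objective, and the resulting dimness is mistaken for oxygen. Such a core has to be outlined separately in each frame and masked.

At her cell density, that does not happen. Oxygen penetrates a distance L = √(D·c_sat/(k·n)), set by its diffusivity D, saturation concentration c_sat, uptake per cell k and cell density n. In buffer, L is about 300 µm at 8×10¹⁰ cells/mL. Her suspension is forty times more dilute, giving nearly 2 mm, or almost five times the droplet radius. The centre stays supplied, and the uniform bright-field frames agree with this.

Her analysis is therefore appropriate. The cells remain suspended, as they are in her standards, so c/c_sat = (F₀/F − 1)/(F₀ − 1) applies across the droplet, with F the intensity relative to air saturation and F₀ that ratio without oxygen. She should keep the full maps and totals and make her figures.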